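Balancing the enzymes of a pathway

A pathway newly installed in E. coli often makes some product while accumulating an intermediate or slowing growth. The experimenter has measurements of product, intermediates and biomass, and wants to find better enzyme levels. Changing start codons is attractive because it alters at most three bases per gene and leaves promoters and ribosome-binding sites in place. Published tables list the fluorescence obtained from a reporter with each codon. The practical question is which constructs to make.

Randomize each gene's own start codon and screen for the output you want. Choosing from a table falls short because strength depends on the gene that follows, probably through mRNA folding and nearby alternative starts. Even with identical upstream DNA, values can move severalfold in either direction, and the canonical starts can change order. A borrowed series may therefore be scrambled, while omitting supposedly silent codons that would work well.

1. **Inspect each gene.** Another in-frame start among the first few codons may sustain expression regardless of your change. Strong expression therefore does not prove initiation at the substituted codon.
2. **Build the library.** Order primers with N, meaning any base, at all three start positions. Randomize the genes together and join them by Golden Gate assembly. Sequence the pool to verify that all four bases are evenly represented.
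3. **Size the screen.** If a fraction f of variants is acceptable, n colonies include at least one with probability 1 − (1 − f)^n. For one gene, 100 colonies give 79% for a particular codon and 99% for any of three. Because g genes give 64^g combinations, many possibly inactive, prescreen pathways by color or another cheap signal.
4. **Compare with the parent.** Measure product, intermediates and biomass. An accumulating intermediate suggests that the next enzyme is limiting. Keep good performers even if they have no canonical starts.
5. **Confirm the winners.** Sequence, rebuild and retest them. Measure protein before claiming reduced expression, since replacing a standard start in an operon can accompany more protein with unchanged mRNA.

To quantify particular codons, pilot every construct over a wide dilution series, assuming neither their order nor that any is a negative control.

The evidence is limited to a few genes in E. coli, and full randomization has not been shown to beat smaller pools. If assays are scarce, rank the standard start and its nine single-base variants on your own gene.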